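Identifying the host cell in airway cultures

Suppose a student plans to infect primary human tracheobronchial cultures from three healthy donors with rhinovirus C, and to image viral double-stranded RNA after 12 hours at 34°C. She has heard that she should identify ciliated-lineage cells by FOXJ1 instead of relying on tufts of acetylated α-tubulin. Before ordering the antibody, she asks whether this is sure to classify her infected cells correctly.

It is not guaranteed, but it is the right default. Rhinovirus C replicates chiefly in FOXJ1-positive cells in these cultures, and only some bear tufts, so an untufted cell cannot safely be called non-ciliated. The evidence consists of micrographs rather than tallies, and laboratories disagree. She should therefore score both markers in the same infected cells, with matched mocks. Many tufted cells without FOXJ1 would mean that she needs another lineage marker. She should expect FOXJ1 to capture most infected cells, order the antibody to assign lineage, and report cilia separately.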